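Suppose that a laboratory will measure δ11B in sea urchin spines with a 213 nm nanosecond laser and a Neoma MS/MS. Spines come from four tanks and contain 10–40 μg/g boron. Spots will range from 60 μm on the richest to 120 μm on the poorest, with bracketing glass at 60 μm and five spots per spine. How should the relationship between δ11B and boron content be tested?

A good answer notices that a measurement setting changes along with the predictor while the standard stays fixed. If the setting affects the reading, calibration becomes progressively less valid along the horizontal axis, and a regression will fit the artefact as readily as a real trend.

Here, the less boron a spine has, the further its beam exceeds the glass's. With a 193 nm laser on this spectrometer, such an excess raises carbonate δ11B, although plasma-loading theory predicts a decrease. If the 213 nm laser behaves similarly, it could create a negative slope or mask a positive one. Both sign and size need retesting with this laser.

The laboratory should keep the glass at 60 μm and measure one homogeneous carbonate in triplicate at 40, 60, 90 and 120 μm. Plotting each offset from the 60 μm result against (d/60)² should reveal any beam effect. For the spines, it should choose one diameter adequate for the poorest and apply it to every spine and the glass, without trying to equalise signal or ablated mass. Once secondary standards show no offset trending with B/Ca, it can regress the spine means from those matched beams on boron content, allowing for tank.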